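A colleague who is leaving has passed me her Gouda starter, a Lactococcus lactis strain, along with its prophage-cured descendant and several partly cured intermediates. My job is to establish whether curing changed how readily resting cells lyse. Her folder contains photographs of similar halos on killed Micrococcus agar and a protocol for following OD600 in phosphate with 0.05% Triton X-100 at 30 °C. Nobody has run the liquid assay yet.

If I follow her protocol and get matching curves, I will not know much. Triton permeabilizes the membrane and could wipe out the difference I am looking for, and the halos could miss it too. Plain buffer at 30 °C may be too slow to help. I need appreciable lysis without detergent, which makes plain buffer at 37 °C a main comparison.

I will grow at least three independent cultures of the parent and the cured strain to an OD600 of about 0.6. After pelleting at 5,000 × g for 15 minutes at 4 °C, I will wash once in 50 mM potassium phosphate, pH 7.0, and resuspend in that buffer to about 0.7.

Each suspension then goes into four conditions: plain and 0.05% Triton on a 30 °C plate, and the same two on a 37 °C plate. Should space run out, extras such as heat-killed cells go first, and the 37 °C pair stays.

I will collect OD600 every 15 minutes and keep going if lysis is slight. Percentage lysis is 100 × (1 − ODt/OD0), using blank-corrected values at time t and at the start. I will compare strains only within a condition, set the gap against the spread between cultures, and do it all again another day.

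Wherever both barely lyse, I cannot call them equal. A gap found only without Triton, given her similar halos, would hint at the membrane, although that would remain a hypothesis. One that survives Triton would point more towards hydrolases or the wall. Either strain could be faster, since prophages may protect cells despite encoding lysins.

If a condition separates them, I will use it on the intermediates, then restore the suspect prophage, because curing can introduce unrelated mutations. The precedent covers just one strain family, so I cannot predict an effect size. Any claim about growing cultures or Gouda will need its own test.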